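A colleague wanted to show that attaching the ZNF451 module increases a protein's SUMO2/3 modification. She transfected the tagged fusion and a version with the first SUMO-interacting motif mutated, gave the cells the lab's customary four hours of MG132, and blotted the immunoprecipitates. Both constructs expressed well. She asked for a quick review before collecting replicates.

Two things should change. The replicates should be collected without MG132, which is meant to preserve conjugates but can suppress this module's output, probably by tying up the cell's spare SUMO2/3. She should also mutate the second motif in her control, since losing only the first can leave the module active in cells. Together, her current choices could understate its effect. Reports on the inhibitor conflict, so she should compare the SUMO2/3-to-tag ratio in drug and vehicle samples herself, keeping the treatment only if it raises that ratio.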